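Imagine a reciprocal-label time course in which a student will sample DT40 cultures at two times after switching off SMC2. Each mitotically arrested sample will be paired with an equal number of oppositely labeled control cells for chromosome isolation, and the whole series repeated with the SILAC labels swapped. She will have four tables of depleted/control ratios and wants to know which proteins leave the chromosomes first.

Inspect the unnormalized core histone ratios in every table before comparing time points.

Question 1. What should she look for, and why?

She should look for histones falling as a group. Mixing SMC2-depleted and control DT40 cells ahead of isolation gives an apparent histone shortfall of almost half. True loss is unlikely, as the recovered chromosomes preserve both histone per DNA and nucleosome spacing. A label swap cannot remove a shortfall that follows the depleted culture, and H4 normalization by itself does not produce interpretable results. The cause is unsettled and the evidence limited, so she should check each depletion time without assuming the size of the effect.

Question 2. How should she repeat the experiment if the histones fall together?

She first selects times that leave at least 80% of cells mitotic, to exclude nuclei, even if the later sample is then only partly depleted. Next comes the central change: she isolates depleted and control chromosomes separately, under identical conditions, and mixes them by DNA. Three preparations can be pooled for each condition. She measures each pool with PicoGreen, combines equal amounts for each pair, and handles each mixture as one sample thereafter.

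She then confirms that the histones are comparable. If they are not, she rechecks the DNA assay and weighs a real change before using H4. Matching micrococcal nuclease ladders would count against histone loss, although ladders measure spacing and not quantity. With balance confirmed, she calculates:

Corrected ratio = (protein depleted/control) ÷ (H4 depleted/control).

Question 3. Which changes should she believe?

She should expect selective losses. With SMC2 depleted, most condensin subunits fall below a quarter of control, KIF4A and certain kinetochore proteins decline, and topoisomerase II does not change. Slight early decreases could be handling differences between isolations, so they must reappear in independent pools. If her original histones shift together, she should set those tables aside and order the losses using only the DNA-matched series.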